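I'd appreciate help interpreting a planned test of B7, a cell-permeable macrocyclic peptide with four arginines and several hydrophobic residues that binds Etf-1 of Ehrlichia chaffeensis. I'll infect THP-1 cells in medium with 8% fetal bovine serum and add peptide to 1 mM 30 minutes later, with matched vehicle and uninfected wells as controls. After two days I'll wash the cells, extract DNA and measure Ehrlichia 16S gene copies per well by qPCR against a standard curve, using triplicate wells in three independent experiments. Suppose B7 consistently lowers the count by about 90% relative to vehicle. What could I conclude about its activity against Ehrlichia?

You could not yet conclude that B7 acts against Ehrlichia, because killing the THP-1 cells could give the same result. At 1 mM for two days, a cationic, hydrophobic peptide could readily damage host membranes, and 8% serum cannot be relied on to prevent that. Ehrlichia grows only inside living cells, and washing discards debris and released bacteria, so copies per well would fall with host loss. Neither control reveals this through 16S qPCR.

Measure viable cell counts in treated infected and uninfected wells, normalize 16S to a host gene, and titrate down to low micromolar concentrations alongside a nonbinding analogue. Fewer bacteria per cell at doses that leave the host healthy would support real activity.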